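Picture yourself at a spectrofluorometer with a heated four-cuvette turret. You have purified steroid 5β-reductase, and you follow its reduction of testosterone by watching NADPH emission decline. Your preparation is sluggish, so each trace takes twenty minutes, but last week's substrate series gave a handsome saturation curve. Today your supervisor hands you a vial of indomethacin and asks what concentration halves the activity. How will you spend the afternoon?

I would spend it stopping reactions and preparing them for GC-MS. That handsome curve was anchored by your fastest rates. Now you will drop below Km, slow the enzyme further, and do so with a drug that dims NADPH. The cuvette without enzyme may fade faster than the one with it, and subtraction then hands you a negative rate.

Could you run NADPH standards at every dose? You could, but dividing a negative number by a positive calibration factor leaves it negative. The reduced steroid, however, starts from essentially nothing, so even a little is measurable.

So incubate your dose series for one fixed time, within the period when product accumulates linearly. Stop with cold acetonitrile, add an internal standard, extract, derivatise, and quantify against authentic product. Make sure enzyme-free samples contain none. Express each rate as a percentage of the solvent control and fit 100/[1 + ([I]/IC50)^h], where h is the slope factor.

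The evidence for this advice is narrow, so test it by assaying product from the very cuvettes you watched.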